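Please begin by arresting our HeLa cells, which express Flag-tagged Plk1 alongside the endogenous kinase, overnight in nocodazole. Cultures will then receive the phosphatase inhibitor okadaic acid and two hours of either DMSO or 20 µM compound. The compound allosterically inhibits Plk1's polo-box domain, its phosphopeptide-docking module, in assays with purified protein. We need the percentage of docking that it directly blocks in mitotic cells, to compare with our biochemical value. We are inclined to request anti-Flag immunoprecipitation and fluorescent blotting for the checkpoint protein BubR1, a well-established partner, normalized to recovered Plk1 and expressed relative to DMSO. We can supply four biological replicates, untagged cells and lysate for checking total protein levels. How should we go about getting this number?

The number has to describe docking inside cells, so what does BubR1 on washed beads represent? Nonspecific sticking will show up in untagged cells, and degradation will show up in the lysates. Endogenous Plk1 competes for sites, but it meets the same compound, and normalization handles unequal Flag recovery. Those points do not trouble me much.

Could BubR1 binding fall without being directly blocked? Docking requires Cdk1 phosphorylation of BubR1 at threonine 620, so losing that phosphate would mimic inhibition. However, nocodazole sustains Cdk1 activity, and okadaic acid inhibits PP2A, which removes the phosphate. Yet only one arm has inhibited Plk1, and Plk1 normally reinforces Cdk1 activation. Slowing phosphate removal need not preserve a site if phosphate addition also falls. Any resulting loss would be counted as blockade and inflate the percentage.

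That is grounds for suspicion, and it takes experimental results to go further. Cdk1-primed partners can indeed drop substantially without direct competition under these conditions, probably through that feedback. The evidence is limited and differs among labs, so I would want it checked here. How could I separate the two routes? Bait that ignores the compound but still docks normally would lose partners only indirectly, while endogenous Plk1 remained inhibited. The partner that tends to hold up on such bait is phosphorylated PBIP1.

My plan is to report the percentage decrease in background-subtracted phospho-PBIP1 per Flag-Plk1 relative to DMSO. I would require steady recovery on a validated resistant bait, and unchanged PBIP1 phosphorylation in the lysates, because Plk1 primes it. Meeting both conditions would make this a credible, though approximate, measure of direct inhibition.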